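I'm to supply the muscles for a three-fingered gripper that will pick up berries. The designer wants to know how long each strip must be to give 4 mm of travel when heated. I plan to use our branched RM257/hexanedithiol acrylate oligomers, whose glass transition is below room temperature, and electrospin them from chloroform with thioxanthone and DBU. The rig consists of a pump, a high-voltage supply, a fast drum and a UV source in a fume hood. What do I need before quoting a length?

That equipment list has no heater for the drum. My instinct would be to keep such soft fibers cool anyway, but with this formulation infrared warming improves both their definition and their mesogen alignment. Travel comes from alignment, so I could end up sizing the gripper around an unnecessarily poor mat.

I'll add a 250 W infrared lamp and get the drum surface to roughly 50 °C. Half the solution will go onto the warm drum and half onto an unheated one, with identical settings. After washing in dichloromethane, I'll look at fiber shape in the electron microscope and alignment between crossed polarizers. The lamp stays, turned down if the warm mat comes out worse.

I'll also blend precursors to a theoretical crosslink density near 1.15 mmol/g, since sparse networks lose alignment and very dense ones won't move unloaded.

At the optimum I can expect about one-third length change between 30 and 125 °C without load. The fingers will add load, so I'll measure a washed strip pulling that load and quote the length from its stroke.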